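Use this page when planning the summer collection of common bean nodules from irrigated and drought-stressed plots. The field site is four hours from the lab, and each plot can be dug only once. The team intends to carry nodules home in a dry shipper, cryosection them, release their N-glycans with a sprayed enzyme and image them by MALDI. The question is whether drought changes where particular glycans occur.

1. Fix the intact nodules in 10% formalin for 24 hours, then process them into paraffin. Freezing for transport is fine if fixation follows. Soybean nodules yield dozens of glycans when prepared this way and none that can be identified when cut fresh-frozen. My own suspicion is that the washes carry off unfixed glycoproteins.
2. Cut 7 µm sections, dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3 to retrieve antigens.
3. Desiccate the slides without exchanging into water, spray PNGase H+ and incubate in a humid chamber for two hours at 37°C. These choices together give more glycan types than PNGase F after a water exchange.
4. Rehearse on potted beans before the trip, because not every lab sees the same frozen-tissue failure and bean could differ from soybean. Use one enzyme batch on matched frozen and fixed sections, plus a water-exchanged fixed slide, and compare glycan numbers and positions.

Assign the field harvest to paraffin, and change that only if frozen sections hold their own in the rehearsal.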